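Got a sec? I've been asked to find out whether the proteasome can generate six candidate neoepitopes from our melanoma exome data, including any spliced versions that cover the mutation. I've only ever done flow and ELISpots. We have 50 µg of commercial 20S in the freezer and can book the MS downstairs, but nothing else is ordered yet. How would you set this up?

I'd digest a synthetic precursor of each candidate and follow the products by LC-MS/MS. Order six roughly 30-mers at over 95% purity, with each epitope centred in its natural flanks, plus the minimal epitopes as standards. Get Suc-LLVY-AMC to check enzyme activity first, and epoxomicin as an inhibitor control.

Start with 1 µg of 20S and 40 µM peptide in 50 µL of 20 mM HEPES pH 7.8, 5 mM MgCl2 and 1 mM DTT at 37 °C, without SDS. Stop 10 µL portions in 1% formic acid at 0, 1, 4 and 20 hours. Pilot one substrate, aiming for about half consumed at four hours. Triplicates plus inhibitor controls use 24 µg. Include no-enzyme controls, because synthesis errors mimic splicing. Faulty precursors, especially deletions, can also be cut into false hits that accumulate, so search the undigested peptides for them and exclude products sharing their junctions.

Ask the facility to include singly charged precursors, as short epitopes are otherwise easily missed, and to search without enzyme specificity against ordinary and spliced products together. Shortlist mutation-containing 8 to 12-mers that accumulate, plus N-terminally extended versions, which cells can trim. Favour spliced hits containing neither end of the precursor, since those artificial ends probably encourage splicing. Rank the shortlist with NetMHCpan and confirm spliced hits against synthetic standards by spectrum and retention time, then reproduce key ones with independently synthesized precursor.

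Check whether your 20S is constitutive, and repeat negatives with immunoproteasome if so. A positive shows the peptide can be made, while presentation needs your ELISpot, using specific T cells against HLA-matched cells expressing the mutant protein.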